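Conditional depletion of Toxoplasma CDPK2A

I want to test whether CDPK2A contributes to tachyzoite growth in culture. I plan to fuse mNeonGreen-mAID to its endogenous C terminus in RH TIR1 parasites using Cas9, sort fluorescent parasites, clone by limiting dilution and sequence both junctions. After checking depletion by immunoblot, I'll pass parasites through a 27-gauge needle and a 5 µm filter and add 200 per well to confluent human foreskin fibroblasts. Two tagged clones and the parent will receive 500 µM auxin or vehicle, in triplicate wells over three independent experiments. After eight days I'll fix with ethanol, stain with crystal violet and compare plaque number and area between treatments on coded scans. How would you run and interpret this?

An auxin comparison measures the loss of whatever function the tagged kinase still has. CDPKs depend on a calcium-binding regulatory region downstream of the kinase domain, and a large C-terminal fusion could disturb regulation or localization. Tagging may also alter expression if it replaces the native 3′ untranslated region. If the fusion is already substantially impaired, both vehicle and auxin wells could contain similarly small plaques, and comparing treatments alone would wrongly suggest that CDPK2A is dispensable. Correct junctions, fluorescence and a disappearing band would not exclude this, and both clones would share the defect.

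The opposite concern is that active kinase survives treatment. Degradation could be incomplete, or some protein could lose its tag and become invisible to a tag-directed antibody. Nothing stated suggests cleavage, and the immunoblot should expose gross failure of depletion. A small residual pool nevertheless limits what an unchanged phenotype can establish.

Other risks are adequately covered. Auxin toxicity to parasites or fibroblasts should appear in the treated parent. Needle passage and filtration lose some parasites, but paired treatments drawn from one suspension share those losses. Eight days with 200 parasites could produce some merging of RH plaques, although only a fraction will establish and this is a reasonable inoculum for six-well plates. Measuring area as well as number captures slower growth and defects that make plaques too small to count.

Run the experiment as designed, with one addition to the analysis: compare each vehicle-treated clone with the vehicle-treated parent, especially for plaque area, before interpreting auxin's effect. An auxin-dependent reduction in both clones beyond any in the parent would support a contribution to the lytic cycle with good confidence. Normal plaques throughout would suggest only that substantial depletion is tolerated. Small plaques under both treatments would signal a risk of an already impaired allele and leave the question open.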